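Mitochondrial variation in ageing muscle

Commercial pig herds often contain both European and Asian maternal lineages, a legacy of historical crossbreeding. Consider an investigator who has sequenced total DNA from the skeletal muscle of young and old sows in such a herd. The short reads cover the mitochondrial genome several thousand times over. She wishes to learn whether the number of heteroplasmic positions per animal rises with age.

Each sow should be scored against a mitogenome from her own lineage. With a single European reference, expect Asian-lineage animals to show extra mixed positions, which could mimic or obscure an age effect. Deep coverage, stringent mapping quality and a 15% allele cutoff do not remove this risk.

Treat the first alignment as a means of assigning lineages from a coding-region tree. Select an intact reference near the base of each lineage, realign its members, and only afterwards count sites, remove outliers and test age. The inflation varies between datasets, so measure it by also aligning each lineage to the other's reference.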